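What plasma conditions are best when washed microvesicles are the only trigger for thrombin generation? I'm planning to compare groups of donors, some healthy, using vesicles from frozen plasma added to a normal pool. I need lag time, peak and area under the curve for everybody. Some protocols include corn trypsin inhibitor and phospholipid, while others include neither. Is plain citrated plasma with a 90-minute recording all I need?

**Best answer:** Leave both out, and also block tissue factor pathway inhibitor (TFPI). In plain plasma, TFPI damps weak vesicles enough that most healthy-donor curves never regain baseline during the recording. You lose the area, overestimate the peak, and get poor repeatability for lags over roughly 20 minutes. Throwing out those samples skews the groups.

Start with a pool drawn into tubes that cause little contact activation. Monovette 0.106 M citrate is a workable option. Treat the pool with inhibitory anti-human TFPI antibody, for instance one against the C-terminus at 100 µg/mL for 15 minutes at 37°C. Corn trypsin inhibitor must stay out or curves will remain unfinished despite the antibody. Phospholipid stays out because it flattens group differences.

To 70 µL of this plasma, add 10 µL tenfold-concentrated washed vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Warm at 37°C for 10 minutes, start with calcium and fluorogenic substrate, and follow for 90 minutes. Calibrate in identically treated plasma.

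Since pools and antibodies may behave differently, look for a flat vesicle-free blank in treated plasma and a finished curve from your weakest sample. With both in hand, use these conditions for everyone.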